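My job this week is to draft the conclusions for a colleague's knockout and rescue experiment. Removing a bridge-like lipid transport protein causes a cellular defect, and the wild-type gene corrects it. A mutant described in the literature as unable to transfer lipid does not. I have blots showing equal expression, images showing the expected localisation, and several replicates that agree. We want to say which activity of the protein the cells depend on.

A failed rescue reflects everything a mutation breaks, and these proteins tether membranes as well as moving lipid. Our images cannot separate the two, since a protein sitting correctly on one membrane may be unable to grab another. More replicates would only repeat the ambiguity.

So my main question is whether this exact mutant tethers. Several ATG2A transfer mutants reportedly do so poorly. That comes from a single brief observation in vitro, without numbers, so I don't know its size, generality or relevance in cells. It certainly doesn't show that transfer is unnecessary.

First I'll search for a tethering measurement under relevant conditions. Failing that, I need purified mutant and wild type, and I'll compare how well bead-bound membranes collect fluorescent liposomes with each. I want a concentration series, as excess protein could make a weak tether look normal. I also want a sample without protein, as native vesicles can pick up liposomes themselves.

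Next comes transfer, which can't decide things alone because poorer tethering lowers it too. I'll match lipids, vesicle sizes and partners, remembering that WIPI4 and membrane-anchored LC3B boost both activities of ATG2A. Donors get 2% NBD lipid and 2% rhodamine lipid, and I'll divide NBD readings by the detergent-solubilised value.

For transfer on beads, I must allow for bound donor. I'll take R = (NBD − bleed-through) / rhodamine and divide by the no-protein R. Anything above one indicates dequenching beyond attachment. Should I use retained lipid after washing instead, I'll need to show that the tether comes off and back it up by dequenching.

If tethering holds while transfer and rescue are lost, I can argue that transfer is required. Otherwise my draft will say that these residues serve a function beyond targeting, possibly transfer, with impaired tethering not excluded. Saying simply that the protein is required needs no such qualification.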